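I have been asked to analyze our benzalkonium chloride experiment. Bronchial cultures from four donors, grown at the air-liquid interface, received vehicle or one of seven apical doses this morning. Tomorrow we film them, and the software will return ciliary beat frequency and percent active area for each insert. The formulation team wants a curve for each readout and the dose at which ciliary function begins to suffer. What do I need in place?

Frequency and active area come from the same pixel fluctuations, so they can fail together. Largely dead tissue can score well on both, possibly because debris moves. If I filtered by area alone, I could flatten my curves and understate toxicity.

I therefore need independent evidence that each insert survived. Tomorrow I will collect basolateral medium for lactate dehydrogenase (LDH), film, wash, measure resistance, run resazurin and fix representative inserts. Viability is 100 × (sample − blank)/(vehicle − blank), matched by donor and run.

I will call an insert destroyed when viability is below 50% and high LDH, barrier collapse or histological cell loss agrees. That cutoff is unvalidated, so I must check it against pilot histology and lock it. Destroyed inserts leave both fits, however convincing their videos, and get plotted separately as cytotoxic.

Survivors keep their low area values, but contribute frequency only with area above noise and visible beating. Finally, I will refit at 30% and 70% cutoffs and with everything included, to see whether my effect dose moves.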